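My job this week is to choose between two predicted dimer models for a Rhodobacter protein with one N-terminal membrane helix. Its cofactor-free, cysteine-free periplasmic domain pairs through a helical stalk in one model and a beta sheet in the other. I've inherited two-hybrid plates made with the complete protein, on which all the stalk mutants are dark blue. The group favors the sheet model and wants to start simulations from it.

I can't reject the stalk yet. With the membrane helix attached, even a weakened dimer could give dark blue spots. I'll reclone the whole periplasmic region, stalk included, behind T18 and T25, omitting tail, anchor and signal peptide so it stays cytoplasmic. Once wild type clearly beats empty vectors, I'll test mutations on both surfaces, changing both partners each time. Signal loss without protein loss will implicate that surface, whatever the old plates show. The evidence behind this approach is modest, so I'll seek agreement from full-length crosslinking before we simulate.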